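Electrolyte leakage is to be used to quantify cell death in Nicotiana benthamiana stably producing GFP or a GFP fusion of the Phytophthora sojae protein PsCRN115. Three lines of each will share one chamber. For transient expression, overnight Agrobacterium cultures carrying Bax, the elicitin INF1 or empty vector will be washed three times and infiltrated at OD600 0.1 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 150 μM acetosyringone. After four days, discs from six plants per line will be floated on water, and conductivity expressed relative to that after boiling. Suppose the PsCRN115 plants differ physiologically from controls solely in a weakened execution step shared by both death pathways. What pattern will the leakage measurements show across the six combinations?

Let's start with what leakage relies on. It suits soft plant tissue whose living cells retain ions, whose dead cells release them into water, and whose total pool is freed by boiling. N. benthamiana leaves meet those conditions. Cut edges and residual infiltration salts add background, but we have that in all six combinations, and it should be well below the release from extensive death.

Could the PsCRN115 plants simply accumulate less Bax or INF1? That would mimic protection, and in a real experiment we would blot for both before collapse. Here, though, we have supposed that execution is the only physiological difference, so delivery, synthesis and turnover start out equivalent. Could four days let the weakened pathway catch up? That would require near-complete death in both backgrounds, which is plausible for a very slight defect but less likely for an appreciable one at this modest inoculum.

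We therefore expect low, similar leakage with empty vector in both backgrounds, and high leakage with Bax and INF1 in GFP plants. In PsCRN115 plants, both inducers should give less leakage than in their GFP counterparts, though probably more than empty vector, since execution is only weakened. The two reductions need not be equal.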